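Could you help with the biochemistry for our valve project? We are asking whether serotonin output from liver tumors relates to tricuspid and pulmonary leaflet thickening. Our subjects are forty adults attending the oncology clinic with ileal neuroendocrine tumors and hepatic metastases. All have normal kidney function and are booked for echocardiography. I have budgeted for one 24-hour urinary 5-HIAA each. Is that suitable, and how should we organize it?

Urinary 5-HIAA arises when serotonin is broken down by monoamine oxidase and aldehyde dehydrogenase and the kidneys excrete the product. It reflects tumor output as long as most of the surplus takes that route.

In mice with serotonin-producing liver tumors, it can stay near control levels despite valve remodeling, perhaps because mice also clear serotonin by glucuronidation. Urinary serotonin relative to creatinine can work better there, although findings are mixed and anyone using mice should pilot both. Your subjects are people, in whom oxidation dominates and 5-HIAA is the established marker. Keep your plan.

1. Schedule each collection close to the echocardiogram, so that both describe the same stage of disease.
2. Ask participants to avoid bananas, pineapple, kiwi, plums, tomatoes, avocados and walnuts for three days beforehand and during collection, because these foods raise the result.
3. Have their clinician review medicines and supplements against the laboratory's interference list. Record somatostatin analogues and telotristat, which lower output.
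4. Supply containers with the preservative your laboratory specifies. Participants should discard the first morning void, then save everything up to and including a void at the same time next morning, keeping the container cool.
5. Record the total volume, ask about missed voids, and measure creatinine to help judge completeness. Repeat incomplete collections.
6. Have 5-HIAA measured by the validated clinical assay. Multiply its concentration in µmol/L by the volume in liters to obtain µmol per day, and compare this with the laboratory's reference interval.
7. Have the echocardiograms scored blind to the chemistry. Plot the valve scores against log daily excretion, taking treatment into account.

Spend most of your effort on the diet instructions and on getting complete collections. If a value conflicts with the clinical picture, check those two things and repeat the test.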